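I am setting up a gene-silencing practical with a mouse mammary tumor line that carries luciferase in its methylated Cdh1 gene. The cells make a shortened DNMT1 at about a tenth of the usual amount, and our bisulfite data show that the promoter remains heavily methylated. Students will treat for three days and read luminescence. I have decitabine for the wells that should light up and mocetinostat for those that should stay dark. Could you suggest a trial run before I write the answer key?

The usual approach treats an HDAC inhibitor as a negative control at a methylated gene, but that assumes DNMT1 is intact. With scarce, truncated DNMT1, class I HDAC, EZH2 or EED inhibitors alone can lift a reporter tenfold or more without demethylating it. The shortened protein probably maintains methylation while recruiting repressors poorly, so your dark wells may glow.

Make vehicle the negative control, and rehearse as follows.

1. Plate your line beside its parental reporter line.
2. Titrate each drug separately for 72 hours, centering mocetinostat on 300 nM. Add a tazemetostat series around 1 µM.
3. Divide treated luminescence by the same line's vehicle luminescence.
4. Bisulfite-sequence the promoter from every condition that lights up.

Give the answer key separate columns for expression and methylation. Provisionally, decitabine changes both, while the other drugs change only expression. Their effect should be much weaker in parental cells, as it also tends to be in UHRF1 hypomorphs.

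These expectations rest on one human cell background and one allele, so let your mouse rehearsal settle the key.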